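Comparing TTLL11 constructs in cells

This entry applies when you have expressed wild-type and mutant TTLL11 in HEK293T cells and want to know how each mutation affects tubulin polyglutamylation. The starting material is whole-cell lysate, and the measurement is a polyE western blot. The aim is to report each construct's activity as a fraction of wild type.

1. Include empty vector, wild type, E441G and I594W, which show baseline, full activity, lost catalysis and defective microtubule binding, respectively.
2. Separate α- and β-tubulin on a 10% gel (74:1 acrylamide:bis, 375 mM Tris at pH 9, 0.1% Sigma L5750 SDS), loading within the linear range. Resolution matters because polyE also detects an unidentified substrate between them.
3. Identify both tubulins with their own antibodies, because the band immediately under α may be that substrate.
4. Measure the middle band separately and exclude it from tubulin. This matters most, since it persists in binding mutants and makes them look active. It depends on TTLL11, so subtracting negative controls cannot remove it.
5. Define R as β polyE divided by total tubulin, because α is a poor substrate here. At matched enzyme expression, report (R_mutant − R_empty)/(R_wild-type − R_empty).
6. Verify that I594W loses tubulin signal but keeps the middle band, as this pattern rests on qualitative overexpression blots. Map the bands again for other enzymes or cell lines.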